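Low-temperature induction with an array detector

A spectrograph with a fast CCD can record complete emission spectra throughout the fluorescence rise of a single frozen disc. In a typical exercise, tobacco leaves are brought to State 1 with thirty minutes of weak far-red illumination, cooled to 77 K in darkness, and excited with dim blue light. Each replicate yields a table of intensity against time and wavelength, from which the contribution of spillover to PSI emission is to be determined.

Resist summing everything above 730 nm into one PSI signal. Such a window includes PSII's extended tail, whose strong variable fluorescence imitates spillover. Because this tail survives beyond the PSI band, the reddest pixels offer no refuge.

Instead, let the table identify the cleanest wavelength.

1. Form R(λ) = 1 − Fo(λ)/Fm(λ) in narrow bins at 690 nm and across 730–780 nm.
2. Assign PSI to the bin with the smallest R, normally close to 750 nm.
3. Model the residual PSII share as γ = (a + bλ)/Fm(λ). Obtain a, b and the pure PSI ratio RI by least-squares fitting of R = γ·R690 + (1 − γ)·RI to the far-red bins.
4. Require a fitted trough matching the observed one, RI below the smallest R, and γ within zero to R/R690.
5. Evaluate the spillover fraction, S = (R/R690 − γ)/(1 − γ), in the selected bin.

The tail is not observed directly, so repeat with slight curvature and list S for γ up to 0.20, starting from zero. Relocate the minimum whenever the material or pretreatment changes. These figures do not hold at room temperature.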